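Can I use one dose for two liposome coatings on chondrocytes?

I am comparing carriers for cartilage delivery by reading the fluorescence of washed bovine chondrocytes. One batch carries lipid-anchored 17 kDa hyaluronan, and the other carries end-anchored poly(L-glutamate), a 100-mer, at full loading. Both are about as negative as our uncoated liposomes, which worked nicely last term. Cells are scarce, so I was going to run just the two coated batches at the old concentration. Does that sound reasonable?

Best answer: Save some wells for uncoated liposomes. They bind cells on their own, and without them you cannot tell whether either coating helps. Charge will not tell you, because your batches could move in opposite directions.

Crowded, end-anchored poly(L-glutamate) can cut association to roughly a tenth of the uncoated level, probably by forming a hydrated brush. Attachment matters enormously, since laying that polymer over poly(L-arginine) can give roughly ten times the uncoated level. Anchored hyaluronan, meanwhile, can boost uptake in liver cancer cells with plenty of its receptor, CD44. The glutamate numbers reflect just one ovarian cancer line, so chondrocytes need their own check.

Run uncoated particles at your old concentration and each graft at 1, 3, 10 and 20 times that. Remove the cell-only background and adjust for particle brightness. Within the linear range, calculate r as coated signal per dose divided by uncoated signal per dose. Matching the uncoated signal takes about 1/r times the dose, provided viability and wash background stay acceptable. Provisionally allow tenfold more lipid for the glutamate batch, but measure r before making extra hyaluronan particles.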